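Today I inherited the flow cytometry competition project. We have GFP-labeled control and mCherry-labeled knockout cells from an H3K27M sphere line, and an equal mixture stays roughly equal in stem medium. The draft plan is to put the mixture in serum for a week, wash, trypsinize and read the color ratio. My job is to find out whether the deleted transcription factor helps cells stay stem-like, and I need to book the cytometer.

The date matters most. After one week, both colors will be attaching and dying, so their ratio may hardly move. Controls may regrow floating spheres only after two to three weeks of attrition. I need at least four to five weeks in serum.

The wash must go too. It would discard those spheres and leave adherent controls, which can silence the factor and resemble knockouts. I will always run the two fractions as separate samples.

I'll begin with serum-naive stocks, because acquired resistance persists for around ten weeks. Resistant cells are scarce, so each uncoated T25 gets one million dissociated cells in DMEM/F-12 with 10% FBS, lacking B27 and growth factors. I want single-genotype flasks beside the mixtures, in case neighbors affect each other, and stem-medium flasks to reveal plain unfitness.

Feeding hasn't been optimized. I'll renew half the medium twice weekly, give back whatever floats, and leave everything unpassaged.

I'll image weekly and let a control pilot fix the counting day within weeks four to five. For each of three independent experiments, I'll count spheres in ten random fields per flask, then scale the mean by flask area over field area. Only then will I dissociate fractions from spare flasks for flow.

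RNA gets collected at baseline, day 3 and week 10. The last harvest needs target protein, OLIG1 and FN1 measured by fraction. Between weeks eight and ten, I'll also replate each fraction into stem medium and serum, following viability and spheres for a month to see whether adherent controls recover ahead of knockouts.

Could a resistant subclone explain regrowth? I'll repeat with 10 to 20 cultures raised from one to three cells apiece, where spheres in almost every control would support plasticity. A guide-resistant copy will test specificity, though rescue may be incomplete.

All this rests on very few lines. Should my controls make no spheres in a few months, I'll need a different readout.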